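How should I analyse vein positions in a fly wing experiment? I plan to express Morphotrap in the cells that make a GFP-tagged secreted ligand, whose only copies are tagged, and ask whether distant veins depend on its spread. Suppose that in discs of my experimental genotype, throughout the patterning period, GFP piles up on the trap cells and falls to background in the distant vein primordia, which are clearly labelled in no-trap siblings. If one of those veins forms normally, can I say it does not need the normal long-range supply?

Yes, you can read that result in the usual way.

A normal phenotype is uninformative when the trap has not caught the ligand. A compatible tag does not guarantee capture: in C. elegans, muscle Morphotrap does not visibly collect YPET-tagged EGL-17, and migration remains normal despite requiring dispersal. In your discs, the ligand piles up on the trap and disappears from the target region, in the relevant genotype and over the relevant period. That establishes capture and depletion for the actual fusion you are testing.

Here is how to do the analysis.

1. Raise trap animals and their no-trap siblings together at one temperature, without crowding. Both groups should carry the same tagged alleles and driver.

2. Collect adults, separate them by sex, and mount one wing per fly. Photograph all wings at the same magnification.

3. Code the images so that the scorer does not know their genotypes.

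4. Score each vein as complete, interrupted or absent. Measure its distance from a consistent landmark, and record wing width and area.

5. Compare both absolute positions and positions relative to wing width, since a smaller wing can retain its proportions.

6. Treat each fly as one observation, account for replicate crosses, and report differences with confidence intervals. For a vein you call normal, the interval should exclude a shift large enough to matter biologically.

Loss or displacement of a distant vein supports a role for ligand dispersal in patterning it. A vein that forms in the right place does so despite losing its detectable supply from the source.

Go ahead with the cross, show the disc images beside the wing measurements, and report any unaffected vein as not requiring the normal long-range supply of this ligand.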